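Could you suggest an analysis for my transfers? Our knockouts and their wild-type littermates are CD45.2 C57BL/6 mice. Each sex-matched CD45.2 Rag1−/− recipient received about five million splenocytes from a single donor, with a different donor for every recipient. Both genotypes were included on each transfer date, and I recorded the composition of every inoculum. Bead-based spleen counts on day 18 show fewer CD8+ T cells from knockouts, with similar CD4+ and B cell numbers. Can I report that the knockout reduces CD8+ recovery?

Your donors are littermates that share the CD45.2 allele, which makes a direct comparison appropriate. A deficit confined to CD8+ cells is suspect when CD45.2 mutants are mixed with CD45.1 competitors in these hosts, because the CD45.1 CD8+ population can pull severalfold ahead even of wild-type cells. Your experiment contains no CD45.1 donor, so you can analyze it in the ordinary way.

1. For every mouse, divide the number of CD8+ cells recovered by the number injected, and take log2. This allows for differences in the composition of donor spleens.
2. Fit a linear model with genotype as the predictor and transfer date as a block.
3. Raise 2 to the power of the genotype coefficient and its confidence limits to obtain the fold difference in recovery.
4. Do the same for CD4+ cells and B cells.

If the knockout-to-wild-type interval for CD8+ cells lies below one, report that the knockout reduces their recovery from the spleen. Recovery is the right word, since counts alone do not separate homing, proliferation and survival.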